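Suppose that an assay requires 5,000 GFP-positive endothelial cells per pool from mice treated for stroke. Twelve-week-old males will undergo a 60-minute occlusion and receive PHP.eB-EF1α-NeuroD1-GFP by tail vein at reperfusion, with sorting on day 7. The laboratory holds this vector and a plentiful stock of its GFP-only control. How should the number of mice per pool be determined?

The calculation needs a cell-type fraction, and the plentiful stock invites measuring it with a substitute. Such a fraction transfers only if the omitted component has no influence on where expression appears. That is doubtful whenever the component can act on the cells through which delivery occurs.

Here those cells are the very endothelium to be collected. A week after stroke, they make up around half of the cells labeled by the control, but nearer one in a hundred with NeuroD1. The estimates are rough and the difference is unexplained. If each mouse yielded 50,000 green cells, the control would suggest that one animal was ample, when about ten were needed.

Sharing a capsid and promoter does not make the reporter a guide to the therapy, so pilot NeuroD1-GFP itself, with the planned occlusion, dose, route and timing. On day 7, co-stain GFP with CD31 and NeuroD1, and confirm recovery by cytometry. Divide 5,000 by the product of green cells recovered per mouse and their endothelial fraction, assuming 1% until the pilot supplies a value. If the resulting pools are impractical, consider redesigning the assay around all CD31-positive cells, regardless of GFP.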